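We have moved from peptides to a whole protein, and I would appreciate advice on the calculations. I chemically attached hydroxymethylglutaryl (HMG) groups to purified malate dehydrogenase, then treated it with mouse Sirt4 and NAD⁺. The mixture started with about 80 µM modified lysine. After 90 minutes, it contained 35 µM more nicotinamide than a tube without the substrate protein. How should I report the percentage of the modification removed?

Measure HMG removal on the protein itself before reporting a percentage. Sirt4 releases nicotinamide ahead of deacylation, and HMG peptides can stimulate it to consume NAD⁺ while they stay modified. Your protein may do likewise, and a tube lacking substrate would miss that hydrolysis. Treat 35/80, or about 44%, as an upper estimate.

Stop aliquots at zero and 90 minutes with equal volumes of 0.5% trifluoroacetic acid. Exchange them into digestion buffer, digest, and quantify the modified and unmodified forms of each site by LC-MS against standards. Check that losses match gains, especially if the acid precipitated any protein. Divide the total HMG removed by the starting amount to get your answer.

To keep using nicotinamide readings, measure them over the same interval and calculate f = lysines deacylated / blank-corrected nicotinamide. Once f proves stable across times and substrate concentrations, use product = f × nicotinamide.

With HMG peptide, expect somewhat under half of the signal to represent product. Even that estimate has slender support, so do not borrow it for a folded protein.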